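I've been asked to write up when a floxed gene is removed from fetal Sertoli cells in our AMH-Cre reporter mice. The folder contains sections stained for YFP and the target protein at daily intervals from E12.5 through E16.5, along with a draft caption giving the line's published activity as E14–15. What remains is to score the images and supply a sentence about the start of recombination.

The series starts at E12.5, when this driver may already have labeled essentially all Sertoli cells. The published date shows only that deletion had occurred by then. I'll score E12.5 first, counting YFP separately from protein, which can linger about a day longer. If labeling is complete, these slides support only "by E12.5," and documenting onset means collecting PCR-sexed E11.5 embryos. I can't presume those are negative either. Findings vary among labs, so my caption will rest on our own last unlabeled and first labeled stages.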